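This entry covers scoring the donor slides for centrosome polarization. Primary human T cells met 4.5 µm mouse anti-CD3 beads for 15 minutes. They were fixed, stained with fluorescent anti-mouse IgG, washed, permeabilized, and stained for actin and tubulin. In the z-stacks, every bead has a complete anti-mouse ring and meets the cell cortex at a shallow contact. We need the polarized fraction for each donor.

The usual score is centrosome-to-bead distance, which misleads when cells engulf beads. Here, every bead was fully labeled before permeabilization, so all are external and the usual score applies.

1. Locate the centrosome and bead center in three dimensions, because projections shorten distances.
2. Count separations below 4 µm as polarized, since that places the centrosome within 1.75 µm of the bead's surface.
3. Divide by all of that donor's conjugates, because none needs excluding for uptake.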